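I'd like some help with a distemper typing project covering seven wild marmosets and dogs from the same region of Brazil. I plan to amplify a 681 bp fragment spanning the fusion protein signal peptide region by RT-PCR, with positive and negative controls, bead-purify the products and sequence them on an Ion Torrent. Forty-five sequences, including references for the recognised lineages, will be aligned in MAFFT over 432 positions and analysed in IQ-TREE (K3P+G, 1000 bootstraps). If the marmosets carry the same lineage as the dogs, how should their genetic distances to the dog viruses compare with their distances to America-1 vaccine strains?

The signal peptide region of the distemper fusion gene tolerates a great deal of change and is among the most variable parts of the genome. Viruses within a lineage share a relatively recent ancestor and differ at few positions there, whereas separate lineages have accumulated many differences. America-1, which includes the classical Onderpoort-type vaccine strains, is well separated from the field lineages circulating in Brazil.

An alignment of 432 positions may sound short, but what matters is how many differences it holds. As rough figures, field strains differ from America-1 by 10 to 20% in this region, or about 45 to 85 sites. Regional viruses of one lineage usually differ by zero to a few percent, or up to about 15 sites. Sampling uncertainty on a distance of 15% over this length is only about two percentage points, much smaller than that gap. The length would be limiting if you wanted to establish who infected whom among nearly identical viruses, but it is ample for assigning a lineage.

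So, if they share a lineage, **the marmoset viruses should be much closer to the dog viruses than to the America-1 vaccine strains**. Expect roughly 0 to 4% nucleotide divergence from the dogs, possibly with some identical sequences, against roughly 10 to 20% from America-1. The dog viruses should be about as far from the vaccines as the marmoset viruses are.

In the tree, the marmoset and dog sequences should fall together with the references for their lineage, normally with good bootstrap support, while America-1 forms a separate clade. Weak support for the branching order within the local cluster would be normal and would not weaken the assignment. Report the mean and range of the marmoset-to-dog, marmoset-to-vaccine and dog-to-vaccine distances alongside the tree. That pattern would indicate that the marmosets carry a field lineage also circulating in local dogs.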